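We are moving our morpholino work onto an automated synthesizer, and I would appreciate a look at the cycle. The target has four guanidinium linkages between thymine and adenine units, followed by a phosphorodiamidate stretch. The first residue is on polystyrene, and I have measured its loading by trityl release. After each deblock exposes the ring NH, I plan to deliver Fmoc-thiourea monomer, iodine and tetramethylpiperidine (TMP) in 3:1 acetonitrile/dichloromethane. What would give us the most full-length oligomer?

Your most important change is to swap TMP for N-ethylmorpholine (NEM). Anchoring the chain does not alter the chemistry: its terminal NH and the dissolved TMP are both secondary amines seeking the same carbodiimide. TMP reacts in spite of its hindrance, diverting monomer into adducts every cycle, even at reduced loading. NEM is tertiary and gives no stable adduct. Use it in large excess, which improves coupling without stripping Fmoc from the linkages.

1. Swell the resin in dry dichloromethane and couple in that solvent alone. Acetonitrile swells polystyrene poorly, and your mixture will not dissolve the thymine monomer.
2. Make the guanidine linkages by hand, because precipitated sulfur can plug the tubing.
3. Add iodine, then NEM, then thiourea to the deblocked, neutralized resin. Try 1.2 equivalents of iodine and 10–20 of NEM relative to thiourea, and optimize on small portions.
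4. Wash thoroughly, cleave a sample and verify extension by mass.
5. After the fourth linkage, move the resin to the synthesizer for the phosphorodiamidate stretch.

Your target is within the demonstrated range, but other nucleobases or longer guanidinium runs would need a pilot.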